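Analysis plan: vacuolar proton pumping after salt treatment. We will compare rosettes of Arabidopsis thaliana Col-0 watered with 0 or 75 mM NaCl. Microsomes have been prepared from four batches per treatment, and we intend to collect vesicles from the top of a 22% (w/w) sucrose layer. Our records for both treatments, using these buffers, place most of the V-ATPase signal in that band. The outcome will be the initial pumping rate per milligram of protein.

Collecting above 22% sucrose fails when tonoplast is dense enough to sink through it, as expected in Salicornia bigelovii shoots, where it bands at an estimated 26–31%. A similar, uncharacterized succulent halophyte would need its markers located on a continuous gradient first. Our material is Arabidopsis, however, and the light band already contains most of the marker under both treatments. We will therefore collect it as planned, measure bafilomycin-sensitive fluorescence quenching, and compare initial rates with each batch as one replicate.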